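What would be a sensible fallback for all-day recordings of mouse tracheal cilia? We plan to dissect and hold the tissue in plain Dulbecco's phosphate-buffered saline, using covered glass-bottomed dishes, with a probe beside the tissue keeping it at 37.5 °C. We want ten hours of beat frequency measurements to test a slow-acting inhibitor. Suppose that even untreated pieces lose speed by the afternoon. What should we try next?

**Best answer:** A cooling dish is the usual suspect, but you will be controlling temperature right beside the tissue.

Look instead at the use of a short-term handling solution for a long stay. A bath that supports a preparation at first need not support it for hours, and the baseline then depends on both the recipe and the waiting time. Your phosphate-buffered saline does allow tracheal cilia to slow. Measured against the morning value, that decline would exaggerate the inhibitor's effect, or invent one.

Which ingredient helps is a matter of observation, and you might not guess it. Try glucose, in a very simple solution. Per liter, dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose, giving 150, 4.15 and 10 mM. This sustains beat frequency in fresh mouse trachea for twelve hours at 37.5 °C with no added calcium, magnesium or buffer. Use it from dissection onward. Add calcium or buffer if your inhibitor's action depends on outside calcium or controlled pH, and check flow, viability and pH yourself, since the support for this recipe covers only frequency.

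Don't expect a flat line afterwards. With glucose, the fall gives way to an unexplained rise of around a third, which could hide modest inhibition. Keep an untreated piece from each mouse in the new bath, and read it whenever you read the treated one.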